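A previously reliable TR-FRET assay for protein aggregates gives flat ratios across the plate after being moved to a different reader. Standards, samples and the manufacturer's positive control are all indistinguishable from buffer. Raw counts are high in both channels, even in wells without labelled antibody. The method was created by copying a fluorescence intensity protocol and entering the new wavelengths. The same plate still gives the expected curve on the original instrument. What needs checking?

Check the time gating first. A copied fluorescence intensity protocol usually measures during the excitation flash, so it collects scattered light and prompt fluorescence from the plate and buffer, which swamp the long-lived FRET signal. That fits the high counts without antibody, and the good curve on the original reader clears your reagents.

Build a new method in the reader's time-resolved or TR-FRET mode, ideally from the manufacturer's template, and check these settings:

- Start with a delay of 50 to 100 µs and an integration time of 200 to 400 µs, identical for both channels. The original reader's values are a good guide, but watch for microseconds versus milliseconds.
- For terbium or europium with a red acceptor, excite at about 320 to 340 nm and collect at 620 and 665 nm. Terbium with a green acceptor typically uses 490 and 520 nm emission.
- Use the TR-FRET filters and matching dichroic or optical module. Monochromators are often too insensitive, and unsuitable filters can leak excitation light.
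- Reset the gain, because the inherited value may saturate the detector or be too low once gating is on. Use the recommended setting or optimise on your brightest well.
- Select top reading and the correct plate definition, optimise the focal height, and start with about 100 lamp flashes per well or the default for a laser.

For a quick test, read buffer alone, donor alone, a negative with both antibodies, and the positive control, with the lid or seal removed. With gating working, buffer counts should collapse, donor wells should be far above buffer in the donor channel, and the positive should have a clearly raised acceptor/donor ratio. Then rerun the standards and compare signal over background between readers, as absolute ratios will differ.

If buffer counts stay high, ask the manufacturer whether this particular unit has the time-resolved hardware installed, since it is often optional. Use the original reader meanwhile, and reread any affected plates there, because ungated data can't be corrected afterwards.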